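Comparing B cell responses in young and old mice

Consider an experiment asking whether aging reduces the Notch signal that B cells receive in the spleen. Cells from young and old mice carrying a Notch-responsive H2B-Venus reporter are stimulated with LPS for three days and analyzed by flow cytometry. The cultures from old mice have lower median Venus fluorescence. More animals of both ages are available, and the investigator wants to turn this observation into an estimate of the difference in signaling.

The customary analysis corrects fluorescence for division and attributes any remaining difference to past signaling. Its weakness is that brightness also varies with differentiation. Among B cells that have divided equally often, those closer to the plasma cell state are more often reporter-low. An age difference in differentiation could therefore pass for a difference in Notch exposure. A sound comparison has five steps.

1. Examine fresh follicular and marginal zone cells separately at each age. Where a histogram has two peaks, gate at the valley and report both the dim percentage and the bright peak's median. Expect roughly half of marginal zone cells to be dim. These cells retain high Hes1, and their higher Ki-67, Irf4 and Blimp1 suggest readiness to differentiate.
2. Load a far-red division dye before stimulation, and plot Venus against it at harvest. Most cells should fade with division, while a few stay bright.
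3. Divide each generation into CD138 bins and calculate the Venus-low fraction in each. Compare ages within the same generation and bin. This matters most, because a gap that disappears on matching may reflect only the composition of the cultures.
4. Assay Hes1 or Dtx1 in dim and bright fractions. High expression in dim cells warns against calling them unsignaled, although other pathways also regulate these genes. A joint fall in Notch2 and its targets, as occurs in plasma cells, supports real shutdown.
5. Culture sorted bright and dim founders separately. Dilution predicts a background-subtracted signal of F0/2^n, for starting signal F0 and n divisions. Lower readings suggest additional loss, and higher readings suggest fresh synthesis. Use only generations predicted to remain above background.

The underlying evidence is correlative and limited to one reporter line. The last step is a proposed control for preferential differentiation of dim founders, and the size of the effect must be measured at each age.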